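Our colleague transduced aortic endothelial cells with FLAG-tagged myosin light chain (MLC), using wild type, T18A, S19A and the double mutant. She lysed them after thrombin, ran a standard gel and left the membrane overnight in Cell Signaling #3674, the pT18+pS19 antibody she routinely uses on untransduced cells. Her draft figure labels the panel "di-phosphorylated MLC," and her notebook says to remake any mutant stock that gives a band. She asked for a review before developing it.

The rule about remaking stocks should go, because a correct S19A construct is expected to give a band. Losing S19 leaves T18 open to Rho-kinase and other kinases, and #3674 detects the resulting mono-phosphorylated mutant on immunoblots. She should look for signal in wild type and S19A, and none in T18A or T18A/S19A. The panel should be labeled with the antibody's name, since the present label would credit S19A with a phosphate it lacks.

Her experience with untransduced cells could not have warned her. There the antibody recognizes only di-phosphorylated MLC, possibly because it depends mainly on pT18 while the native mono-phosphorylated pool is mostly pS19. The substituted alanine may also help it bind.

She should finish the work this way:

1. Collect all four constructs unstimulated and at about three minutes of thrombin. Probe with #3674, anti-total MLC and anti-pS19, the last of which should detect wild type and T18A.
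2. Add empty-vector cells to locate endogenous MLC. Avoid normalizing to that protein, because overexpression can suppress it.
3. Separate the same samples on 10% gels with 30 μM Phos-tag and 60 μM MnCl2. Ahead of blotting, give the gels 30 minutes in transfer buffer plus 2 mM EDTA and 15 minutes in buffer alone.
4. Probe matched membranes with each antibody, reading zero, one and two phosphates upward against FLAG-tagged wild type. This is the step that settles the matter: S19A should react at the one-phosphate position, and the double mutant should show no phospho-specific signal.
5. Report each form as its share of the three summed total-MLC densities.
6. Validate any immunofluorescence independently. The antibody barely stains S19A cells, so dark cells would not contradict the blot.

She should set no brightness threshold for S19A. Support for this pattern is limited to this antibody in porcine aortic endothelial cells, and a different reagent or stimulus calls for the same checks again.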